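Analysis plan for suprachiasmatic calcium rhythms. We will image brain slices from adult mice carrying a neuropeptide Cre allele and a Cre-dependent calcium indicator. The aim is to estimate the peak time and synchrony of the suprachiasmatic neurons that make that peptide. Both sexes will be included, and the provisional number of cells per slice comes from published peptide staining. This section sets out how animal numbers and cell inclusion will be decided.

Sample size will rest on our own labeling counts. In adult Drosophila, at least one sNPF-GAL4 line rarely labels clock neurons reported to contain its peptide. That does not show that our mouse line misses cells, but it gives us reason to check.

In pilot sections from each sex, we will identify the target neurons by peptide staining or in situ hybridization, then calculate the fraction carrying our indicator and the fraction of labeled cells that are targets. Good overlap will let us set animal numbers from the observed yield. If overlap is poor, we will validate another line before recording.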